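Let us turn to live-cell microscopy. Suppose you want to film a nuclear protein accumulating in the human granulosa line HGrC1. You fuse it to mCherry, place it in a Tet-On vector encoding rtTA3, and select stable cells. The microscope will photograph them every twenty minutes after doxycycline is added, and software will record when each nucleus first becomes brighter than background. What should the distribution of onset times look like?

Most expressing nuclei will probably pass that threshold in the first frame. To see why, ask how the host was made. HGrC1 was immortalized using Tet-Off and retains the activator tTA, which turns on your promoter when doxycycline is absent. Adding the drug exchanges tTA for rtTA3 on the same operators. The vector map promises a 10-100-fold rise, but you should expect a bright start and a fairly level trace. That level trace is an inference, and any drift depends on which activator is stronger.

So before filming, image treated and untreated wells at 0, 24 and 48 hours with fixed settings. Subtract parental autofluorescence and divide treated by untreated intensity. Keep the unscaled values in view, because setting each first frame to one conceals a bright baseline.

Then put a Tet-responsive reporter lacking rtTA into parental cells. If it shines until doxycycline suppresses it, resident tTA is at work, and tetracycline-free serum cannot help. To film a true onset, change to a cumate switch or a host without tTA.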